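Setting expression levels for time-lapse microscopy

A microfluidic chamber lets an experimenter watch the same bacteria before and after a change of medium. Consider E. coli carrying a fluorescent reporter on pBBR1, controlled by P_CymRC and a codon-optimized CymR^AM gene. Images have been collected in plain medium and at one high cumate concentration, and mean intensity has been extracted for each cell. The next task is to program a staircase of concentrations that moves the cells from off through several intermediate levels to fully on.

The quality of the staircase depends first on two repressor residues. CymR^AM contains S110G and A171V, which make it respond to less cumate but also let more expression through without any. Although they lie outside the DNA-binding domain, they weaken the off state by a mechanism that is not established. Programming finer concentration steps cannot lower that starting level.

Begin by changing position 110 back to serine and position 171 back to alanine. A171V contributes most, but both need reverting. Leave P_CymRC, the codon optimization and the remaining cassette intact. This hybrid is named CymR^GV despite its wild-type residues, and on pBBR1 it leaks less than either the evolved or the canonical circuit.

Next, image the hybrid and both parents using the same host, backbone and exposure. The ranking is known for only one backbone in two species and may shift with copy number or repressor abundance. Investigate a surprise by exchanging residues in both directions, which distinguishes the protein from its codons and promoter.

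Supply solvent alone, followed by cumate from a few micromolar to roughly 200 µM, continuing upward if necessary to reach a plateau. Record background-subtracted cell intensity once each level settles. For a bulk cross-check, use (fluorescence − blank fluorescence)/(OD600 − blank OD600). Evaluate the lowest output, highest output and span of useful doses individually.

Dark cells may still contain active protein. Follow imaging with a western blot, then express an enzyme in a strain lacking it and compare uninduced product with an enzyme-free control. Expect some product even from the hybrid. Where that would matter, try a single chromosomal copy and repeat the checks.

Finally, if the movies will be used to study physiology, include an empty circuit and a circuit-free backbone, each with and without cumate, because the repressor itself may affect cells. Reserve CymR^AM for work in which low-dose sensitivity outweighs leak.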